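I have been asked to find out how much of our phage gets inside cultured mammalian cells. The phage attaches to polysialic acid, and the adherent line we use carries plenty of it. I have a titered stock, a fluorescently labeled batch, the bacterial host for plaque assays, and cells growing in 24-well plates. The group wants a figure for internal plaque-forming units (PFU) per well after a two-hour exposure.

A plaque won't tell me which side of the membrane its phage came from. If there are a hundred particles outside for each one inside, removing 99% still doubles my answer, so surface removal matters most.

My first thought was acid glycine, but it can leave this phage attached while harming the cells. Proteases only partly inactivate such a tough particle. I can instead fill its binding sites with excess soluble receptor and rinse it away alive.

1. I will wash twice with culture medium.
2. I will give three five-minute incubations at 37 °C in 5% CO₂, each in fresh medium with 1 mg/mL polysialic acid (colominic acid sodium salt).
3. I will wash five times with PBS and fix the imaging wells in 4% paraformaldehyde.
4. I will briefly trypsinize the rest, pellet at 400 × g for four minutes, and wash twice with PBS.
5. I will lyse for an hour at room temperature in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, vortexing for ten seconds before and after.
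6. In every run, I will take matched cells through everything except lysis.
7. I will titer both and report internalized PFU = lysed PFU − unlysed PFU.

I can trust that difference only if the unlysed count is a small fraction of the lysed one. Otherwise I need more competitor or extra rounds.

The evidence for this approach is narrow, so I'll check it here. Cells loaded at 4 °C should strip to background, fluorescence should vanish from the surface but persist in vesicles, and free phage should survive an hour in the lysis buffer. My report will note that uptake may continue during the fifteen warm minutes, and that plaques miss any phage the cells have inactivated.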